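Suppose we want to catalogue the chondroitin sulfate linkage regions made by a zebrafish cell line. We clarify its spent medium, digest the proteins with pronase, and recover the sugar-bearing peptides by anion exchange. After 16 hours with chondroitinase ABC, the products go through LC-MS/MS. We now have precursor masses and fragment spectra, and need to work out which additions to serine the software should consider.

Each chain consists of a four-sugar linker followed by repeating disaccharides. Exhaustive cleavage leaves the linker and one unsaturated disaccharide, together adding 993.2809 Da.

The column, however, selects for negative charge, so it also gathers DNA and RNA from the medium. These inhibit the lyase, and 16 hours may not suffice. Every disaccharide left behind contributes 379.1115 Da, and every sulfate contributes 79.9568 Da. With n extra disaccharides and s sulfates, it follows that:

Added mass = 993.2809 + 379.1115n + 79.9568s Da.

The customary search fixes n at zero, yet under inhibition the octasaccharide, with n equal to one, can be the commonest product. We therefore let n run from zero to four, with optional sialic acid at 291.0954 Da.

The same reasoning fixes the order at the bench, since the inhibitor must leave before the lyase arrives. We treat the desalted eluate with benzonase and magnesium for two hours at 37 °C, heat-inactivate, ultrafilter, and then add chondroitinase. The effect's size in fish cultures is uncertain, so we compare remnant sizes against an aliquot given no nuclease.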